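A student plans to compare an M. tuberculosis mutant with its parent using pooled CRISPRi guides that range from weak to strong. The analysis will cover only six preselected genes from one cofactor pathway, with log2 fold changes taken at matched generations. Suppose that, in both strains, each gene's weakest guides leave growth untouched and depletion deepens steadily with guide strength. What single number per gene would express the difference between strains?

Each guide samples fitness at a predicted strength s, so each strain yields a curve f(s). Their gap is d(s) = f_mutant(s) − f_parent(s), and integrating d from 0 to 1 gives the signed area.

In M. tuberculosis, that area can miss already very sensitive genes that become more so and show no dose response. These six genes, however, respond gradually, and harmless weak guides put both curves near zero at the start. Hence d(0) is about zero, leaving no weak-end difference to lose. Score all six by area.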